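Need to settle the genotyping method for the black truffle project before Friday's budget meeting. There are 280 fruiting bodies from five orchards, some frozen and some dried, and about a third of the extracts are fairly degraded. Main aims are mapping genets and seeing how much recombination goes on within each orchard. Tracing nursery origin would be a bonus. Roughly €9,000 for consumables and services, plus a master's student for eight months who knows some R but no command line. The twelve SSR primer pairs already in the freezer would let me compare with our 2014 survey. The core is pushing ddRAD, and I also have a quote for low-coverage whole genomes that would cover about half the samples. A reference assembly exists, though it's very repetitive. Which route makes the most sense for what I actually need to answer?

I'd use the twelve SSRs on all 280 and add the mating-type PCR. They tolerate degraded DNA, should resolve genets, link to 2014 and suit a student working in poppr. ddRAD would struggle with your poorer extracts, and the genomes would halve your map and need bioinformatics support.

- Pilot 24 samples in two or three multiplexes, including poor extracts and any 2014 DNA to align allele sizes. Allow roughly €3,000 to €4,500 for the full set with 10% repeats, subject to quotes.
- Map maternal genets from gleba, which gives the haploid mother's genotype. Check Psex and a genotype accumulation curve, since low diversity can make separate genets look identical.
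- Have the student locate the primers on the assembly with web BLAST. Markers occasionally overlap or sit side by side, which inflates rbarD even under random mating. If any do, keep one per group for Psex, clone correction and rbarD.
- Assess recombination with clone-corrected rbarD per orchard. Reserve about €2,000 for spore extractions and genotyping on a ripe subset, because subtracting the maternal alleles reveals the fathers and who mates with whom.

Hold the remainder for extra SSRs if resolution is poor, or for sequencing a few good extracts from ambiguous genets. Whole genomes would be the better main route only if you needed recombination rates along chromosomes. I wouldn't promise nursery origin on Friday, as any method needs nursery reference material.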